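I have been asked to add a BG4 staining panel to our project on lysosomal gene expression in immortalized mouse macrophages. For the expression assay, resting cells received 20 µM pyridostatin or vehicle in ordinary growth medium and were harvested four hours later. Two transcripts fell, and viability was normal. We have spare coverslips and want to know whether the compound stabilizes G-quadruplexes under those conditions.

My first thought is to stain the same two groups that we used for RNA. Is there any reason not to?

Copying a functional assay can mislead when macrophages receive lipopolysaccharide (LPS) before or together with pyridostatin. The rise in BG4 signal can then vanish even though the compound is active, so stabilization has to be tested in separate, unstimulated wells. Our cells, however, are resting in ordinary medium throughout. The expression assay already compares ligand alone with vehicle, and I can copy it as it stands.

I will treat coverslips with 20 µM pyridostatin or matched vehicle for four hours, fix and stain them together, and image them at identical settings. I will outline the nuclei with a DNA counterstain and measure BG4 intensity in each. For each of three independent experiments, I will divide the treated mean by the vehicle mean.

Ratios consistently above one will support stabilization at our dose, although they will not prove that it caused the transcripts to fall. Two groups are enough, so I will seed them today.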